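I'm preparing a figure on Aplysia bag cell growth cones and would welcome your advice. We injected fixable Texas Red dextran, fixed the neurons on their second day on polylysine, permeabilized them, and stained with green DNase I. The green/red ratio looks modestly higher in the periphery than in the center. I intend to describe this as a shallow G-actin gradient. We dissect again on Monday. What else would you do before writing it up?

Your gradient may be steeper than it looks. DNase I labels pointed ends and mitochondria as well as monomer, and central mitochondria add green while displacing red. Support for a mainly central bias is still sparse, so measure it on Monday's cells.

Split each culture into sister sets of around twelve cones, and process one as before. Permeabilize the other alive for 3–5 minutes using 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, and 4% PEG 35,000, plus 10 µM each of taxol and phalloidin. Bring this to about 1000 mOsm with salts and sucrose. Give one wash, then fix.

Stain everything at 5 µg/mL, match exposures, and remove background. Regionally, f is mean extracted green divided by mean fixed-first green, without using red. If central f exceeds peripheral f, your figure probably understates enrichment.

Show both fractions with the original periphery/center ratio. You can also multiply that ratio by (1 − peripheral f)/(1 − central f), but label this estimate as unvalidated.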